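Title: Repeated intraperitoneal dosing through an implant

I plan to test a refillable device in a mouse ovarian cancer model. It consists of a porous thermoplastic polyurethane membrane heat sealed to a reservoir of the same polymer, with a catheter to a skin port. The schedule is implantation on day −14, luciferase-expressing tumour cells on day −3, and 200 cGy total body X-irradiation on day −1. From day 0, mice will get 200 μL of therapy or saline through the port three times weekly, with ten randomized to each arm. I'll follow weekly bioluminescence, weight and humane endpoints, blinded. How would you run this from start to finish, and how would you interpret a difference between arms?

If this study misled despite normal-looking controls, delivery would be the first step to examine, because saline has no effect whether or not it reaches the peritoneum. Irradiation might conceivably weaken the polymer or seal and allow a rupture. However, 200 cGy is 2 Gy, roughly ten thousand times below the sterilizing doses that medical polyurethanes commonly tolerate. Radiation damage is therefore not a credible cause of failure.

Tissue growth over the membrane could also restrict delivery. It would have to obstruct or divert a syringe-driven 200 μL dose, which would usually show as resistance, reflux or swelling, and it would tend to shrink a benefit rather than create one. Irradiation will also kill some of the tumour cells already present, but it does so equally in both arms.

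The schedule can run as planned. Leak-test and sterilize the devices, implant on day −14, and confirm healing and patency. Inject tumour cells on day −3 by needle, keeping them out of the port, and irradiate on day −1. Image on day 0 and randomize by baseline signal. Dose aseptically three times weekly, with an identical flush exceeding the device's dead volume, and record any resistance or leakage. Image weekly at a fixed interval after luciferin, following weight and humane endpoints. At necropsy, record tumour burden and ascites, and pass dye through each device to check the seal and outflow.

Lower bioluminescence, supported by necropsy and longer time to endpoint, would show that therapy delivered through the implant controls tumour growth in irradiated hosts. Claiming an advantage over needle delivery would require a needle-dosed arm.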